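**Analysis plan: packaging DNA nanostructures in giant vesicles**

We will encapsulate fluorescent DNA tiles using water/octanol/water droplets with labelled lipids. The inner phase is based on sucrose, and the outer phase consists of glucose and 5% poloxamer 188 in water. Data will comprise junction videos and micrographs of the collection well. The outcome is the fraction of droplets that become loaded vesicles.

We will divide intact, fluorescent-cargo-filled vesicles by droplets generated, starting with a small batch. Shed oil cannot establish success, because without glycerol, 5% poloxamer may rupture vesicles during octanol separation. This check is necessary because outcomes differ sharply and inexplicably between laboratories.

If cargo spills and few vesicles remain, we will try 0.1% w/v external poloxamer. Should oil caps then persist in salt-free solutions, we will try slower confined flow (about 1 mm/s), additional lipid or negative charge, or centrifugation (2,000 × g, one minute). These adjustments derive from one setup, so each requires a recount.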